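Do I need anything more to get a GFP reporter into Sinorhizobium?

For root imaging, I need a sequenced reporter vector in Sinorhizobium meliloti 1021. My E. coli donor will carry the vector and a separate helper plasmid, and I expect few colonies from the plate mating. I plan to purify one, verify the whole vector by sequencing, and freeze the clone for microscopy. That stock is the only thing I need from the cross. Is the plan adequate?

Do the mating into 1021 as planned, and keep a clone whose sequence is right.

Extra recipients matter when someone uses rare transconjugants to infer how a gene gets out of a donor with several plasmids. For one Salmonella donor bearing IncA/C and IncX1, the predominant product depends on the receiving strain, so one strain can conceal routes. That result isn't uniform across labs, and a person studying routes should test it by crossing each independent donor culture with several strains.

You are building a stock and inferring nothing about routes or their proportions. Sequencing tells you directly whether your clone holds the intended molecule, however it got there. What another strain would have received has no bearing on your imaging.

Select against the donor, streak to single colonies, and confirm the host's identity. Check that the vector is complete and has no helper DNA joined to it. If it is altered, pick another colony. Once you have a correct, fluorescent clone, freeze it and start your microscopy.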